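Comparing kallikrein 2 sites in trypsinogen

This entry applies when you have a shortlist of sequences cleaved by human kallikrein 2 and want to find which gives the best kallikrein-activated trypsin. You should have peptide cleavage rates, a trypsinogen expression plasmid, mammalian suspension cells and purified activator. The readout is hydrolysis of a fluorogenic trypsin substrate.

The usual design substitutes each candidate for the native propeptide. Losing that acidic segment can depress expression and cut activity to roughly a quarter, so good sites get rejected.

1. Keep the whole propeptide after the signal peptide, and follow it with the candidate site and mature trypsin. Cleavage must expose the exact mature N-terminus, which activity requires.
2. Tag the C-terminus, where trypsin tolerates a tag.
3. Rebuild any poor performer that lacked the propeptide, and test both forms together. The benefit is not established for every activator.
4. Log yield and activity per milligram separately. If both are low, suspect the scaffold, because equal masses may contain unequal amounts of activatable zymogen.
5. Follow activation with and without kallikrein to find the plateau, then divide activated Vmax by untreated Vmax. This gives each site's signal window.
6. Immunoblot for propeptide loss and sequence the N-terminus, since activity alone does not locate the cut.
7. Test other proteases expected in your samples. Enterokinase still activates this scaffold, so its presence rules the design out.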